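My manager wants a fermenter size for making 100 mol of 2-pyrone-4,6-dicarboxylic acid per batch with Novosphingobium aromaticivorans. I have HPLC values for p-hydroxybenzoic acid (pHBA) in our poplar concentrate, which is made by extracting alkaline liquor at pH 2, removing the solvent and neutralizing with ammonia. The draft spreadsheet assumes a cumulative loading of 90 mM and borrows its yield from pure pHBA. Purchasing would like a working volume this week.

A pHBA assay counts only one of the acids that were neutralized in a crude extract. The others bring ammonium too, so I cannot borrow a yield from pure substrate.

I first need R, the moles of ammonium per mole of pHBA, from the base records or an ammonium assay. Conversion begins to suffer above roughly 100 mM ammonium, so allowable loading in mM is about 100/(R + a). Here a is the net ammonium added per pHBA by pH control. I will use 0.6 until we measure ours.

Our oil could have R near 4. The spreadsheet's loading would then mean over 400 mM ammonium, and we could lose most of the yield. Staying near 20 mM instead requires at least 5,000 L.

Extracting with ethyl acetate at pH 5.5 and back-extracting into plain water before concentrating should bring R near 1. At 45 mM and nearly complete conversion, we would need about 2,300 L. I will propose that, subject to a bench run, because evidence is thin, organic inhibitors may contribute, and biomass feeds above about 50 mM are unproven.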